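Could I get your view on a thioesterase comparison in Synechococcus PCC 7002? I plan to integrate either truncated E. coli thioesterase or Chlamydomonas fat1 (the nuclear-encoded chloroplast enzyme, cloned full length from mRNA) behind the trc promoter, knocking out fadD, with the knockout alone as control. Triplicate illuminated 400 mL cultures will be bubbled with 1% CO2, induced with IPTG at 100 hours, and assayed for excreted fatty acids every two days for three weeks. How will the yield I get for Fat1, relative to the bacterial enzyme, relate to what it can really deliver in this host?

Both enzymes share the promoter, knockout and culture conditions, so yield should reflect how much active protein each construct makes. But are the constructs equivalent? The E. coli enzyme has had its export signal removed, whereas full-length fat1 still encodes its chloroplast transit peptide. Cloning from mRNA removes introns but leaves that sequence in place.

In Chlamydomonas, the peptide is cut off on import, and the shorter protein does the work. Synechococcus lacks that import pathway, so I wouldn't count on correct processing. You would probably be making the precursor, whose extra segment can impair folding, stability or activity. It may still release fatty acids, but only the Fat1 strain carries this handicap, and neither triplicates nor the knockout control will expose it.

I'd add a strain expressing Fat1 from its predicted mature N-terminus, with a new start codon, and compare soluble protein using a small C-terminal tag. As designed, your relative yield is likely to understate what Fat1 can deliver, and only the truncated version will tell you by how much.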